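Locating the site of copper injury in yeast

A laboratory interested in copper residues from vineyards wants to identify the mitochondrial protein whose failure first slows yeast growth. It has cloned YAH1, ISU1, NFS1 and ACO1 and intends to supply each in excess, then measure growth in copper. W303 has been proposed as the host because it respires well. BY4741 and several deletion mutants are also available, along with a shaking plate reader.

The detail that matters is that W303 has functional Hap1, a regulator of respiratory genes. Extra ferredoxin (Yah1) does not detectably protect this strain from copper, although it can roughly double the growth rate of copper-stressed, Hap1-defective BY4741. Healthy mitochondria may have reserves that make additional protein redundant. That explanation is unproven, and the evidence concerns one protein and one metal, so other stressors call for a pilot in both backgrounds.

1. Choose BY4741 and leave its antioxidant genes alone. Loss of methionine sulfoxide reductases removes the protection. Loss of SOD2 makes extra ferredoxin harmful, probably through iron released from labile clusters.
2. Introduce each gene on pCM190, with empty vector as the control, and omit doxycycline.
3. Grow cells in yeast nitrogen base with 2% glucose and the required supplements. Cluster assembly remains essential on glucose, and respiratory medium could change the limiting target.
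4. Titrate copper nitrate, starting around 0.6–1.1 mM, until the control is clearly slowed but still grows.
5. Dilute exponential cultures to OD600 0.1 and monitor them at 30°C, with and without copper, on at least three independent occasions.
6. Compute growth rate as ln(2)/doubling time. Report each gain over empty vector both directly and divided by fold overexpression from qRT-PCR.
7. Challenge partial loss-of-function alleles of hits and important negatives with a dose that barely inhibits the wild type. Make this the main test if W303 must be used.
8. Retest hits after restoring HAP1. Disappearing protection shows background dependence and does not disqualify a candidate.
9. Measure damage, since pathway neighbors such as Isu1 can also protect. Preload cells with iron-55, remove the label, incubate with or without copper, and count iron in the immunoprecipitated protein, correcting for recovery.
10. Confirm that the extra protein restores an essential downstream process, such as Rli1-dependent ribosomal subunit export.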